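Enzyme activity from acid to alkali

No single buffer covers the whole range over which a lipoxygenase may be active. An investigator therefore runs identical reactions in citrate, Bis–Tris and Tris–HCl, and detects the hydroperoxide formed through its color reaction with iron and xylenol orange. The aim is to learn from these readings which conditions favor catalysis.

The usual approach converts every reading with one standard curve, wrongly assuming that the strongly acidic reagent erases differences between buffers. In fact, color yield can roughly double between Tris–HCl at pH 8 and pH 10, enough to displace the apparent optimum. Instead, make a blank and a standard series for each combination of buffer and pH, using the solutions that served for the reactions. Fit each linear region separately. Subtract the no-enzyme control from each sample's absorbance, divide by the corresponding slope, and only then compare rates.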